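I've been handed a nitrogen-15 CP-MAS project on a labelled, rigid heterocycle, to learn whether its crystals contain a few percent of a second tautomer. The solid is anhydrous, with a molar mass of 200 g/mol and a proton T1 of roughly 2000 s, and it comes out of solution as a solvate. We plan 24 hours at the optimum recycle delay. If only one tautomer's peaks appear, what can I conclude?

This would be an argument from absence, using a measurement that can seldom be repeated. A slow return to equilibrium limits averaging, which leaves the detection limit high however long the session sounds. At 2600 s per scan, my day holds 33 scans. I could name the dominant tautomer, but could exclude the other only above the level set by the noise. Calling the solid a single tautomer might erase the very population I'm looking for.

To lower that limit I need quicker relaxation, and doping from solution would give me the wrong solid. But solvent isn't essential. An aromatic amide milled dry with CuCl2 can go from a T1 above 1000 s to about 1 s in the same polymorph, probably because spin diffusion connects its protons to the metal. Nitrogen CP also draws on proton magnetization, so I suspect it would benefit, though my heterocycle could bind copper.

I'll test 100 mg with 1.1 mg of anhydrous CuCl2, about 1.6 mol%, milled at 30 Hz for 30 minutes. I'll compare its powder pattern, nitrogen shifts and linewidths with those of untreated material. If they hold and saturation recovery shows a short T1, I'll acquire at 1.3 times that value and quote a detection limit. Milling might shift the tautomer balance, so I'll also compare infrared spectra of both portions.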